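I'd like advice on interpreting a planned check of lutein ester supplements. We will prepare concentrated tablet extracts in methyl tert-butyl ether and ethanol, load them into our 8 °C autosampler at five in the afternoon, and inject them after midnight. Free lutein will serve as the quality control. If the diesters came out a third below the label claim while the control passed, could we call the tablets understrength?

Your interpretation treats a solution held cold for hours as equal to a fresh one. Routine cooling can affect the members of a mixture unequally, and a robust member cannot vouch for a sensitive one. In frozen yeast membranes, for example, the proton pump loses activity while other enzymes go on producing a plausible assay signal.

Free lutein may be your robust member. The related diester zeaxanthin dipalmitate can lose about a tenth of its signal per hour at 10 °C in that solvent, probably by coming out of solution as crystals. For lutein esters this is only a suspicion, but a slower loss would still explain your shortfall. You could condemn good tablets.

Chilling can dominate the error for very apolar esters, so I would use a 20 °C tray and add 0.1–0.2% butylated hydroxytoluene at extraction to deal with oxidation. To settle the matter, follow portions of your strongest extract hourly at each temperature for the full waiting time. If the cold portion declines, bring it to room temperature, mix and reinject, since recovery would point to precipitation. Judge the label only under conditions in which the diester peaks themselves stay constant.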